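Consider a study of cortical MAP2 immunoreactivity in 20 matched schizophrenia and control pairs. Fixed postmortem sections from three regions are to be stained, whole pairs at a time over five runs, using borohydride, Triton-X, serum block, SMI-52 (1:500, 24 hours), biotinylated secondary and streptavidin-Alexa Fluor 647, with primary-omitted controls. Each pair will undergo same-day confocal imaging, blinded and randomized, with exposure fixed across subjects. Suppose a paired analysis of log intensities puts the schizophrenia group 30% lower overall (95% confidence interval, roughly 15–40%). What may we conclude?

Let's start with the five staining runs, since antibody binding and streptavidin labelling can vary from one to the next. Suppose one run is twice as bright as another. Both members of each pair share that factor, so when we subtract their log intensities it disappears. Same-day imaging does the same for day-to-day laser variation. To manufacture a 30% deficit, staining would have to favour controls consistently within runs, and ordinary batch variation gives us no reason to expect that.

Next we can consider additive background, which does not cancel in a ratio. Adult human cortex contains autofluorescent lipofuscin, and streptavidin can bind endogenous biotin. However, far-red detection reduces the autofluorescence, and the primary-omitted sections show us the size of both contributions. Similar background in the two groups would pull the ratio towards one. To create our result, controls would need extra background amounting to nearly a third of their total signal, which is unlikely and would be obvious in those sections.

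We should also think about postmortem loss, because MAP2 is sensitive to proteolysis. That would require systematically longer delays or poorer preservation in the cases. Both groups are postmortem and pair-matched, so provided the matching includes postmortem interval, as is customary, the remaining differences are unlikely to explain this much.

We may conclude that MAP2 immunoreactivity is lower in schizophrenia across the sampled cortex, by about 30%, with roughly 15–40% compatible with the data. Run-to-run variation does not explain it. We should report it as an overall reduction in SMI-52 immunoreactivity associated with the diagnosis, since intensity alone does not distinguish less protein from a less accessible epitope, or illness from its treatment.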